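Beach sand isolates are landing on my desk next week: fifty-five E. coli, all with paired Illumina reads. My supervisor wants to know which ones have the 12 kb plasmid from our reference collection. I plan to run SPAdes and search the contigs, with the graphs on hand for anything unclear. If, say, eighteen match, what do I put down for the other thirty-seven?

For the moment, I put "unresolved". SPAdes can lose a whole E. coli plasmid even when the reads are sufficient to build it, and the loss extends to the graph. Looking there won't give me a second opinion, because that is where the contigs came from.

So I need to budget time for those thirty-seven read sets. I'll clip adapters, trim at Phred 20 and run plasmidSPAdes on the pairs with defaults, expecting to regain around half of any dropped plasmids. Each bin of contigs then goes into QUAST against my reference. Recall is aligned length over 12 kb, precision is aligned length over bin length, and I want their harmonic mean at 0.95 or better. My eighteen hits stay, as plasmidSPAdes has its own blind spots.

A failed rebuild settles nothing, so I'll map the leftovers to the reference. Almost full coverage, unique regions included, earns "likely present". I'll write "not detected in the reads" only where the unique regions are empty and the chromosome is well covered.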